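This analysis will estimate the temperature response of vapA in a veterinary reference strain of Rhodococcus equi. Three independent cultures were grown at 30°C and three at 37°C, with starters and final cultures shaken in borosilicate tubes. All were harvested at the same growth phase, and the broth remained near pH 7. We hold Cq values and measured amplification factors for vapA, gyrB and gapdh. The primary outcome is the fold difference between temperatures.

The 30°C cultures will serve as the calibrator without adjustment. Growth in some plastics can raise vapA at that temperature, but these cells were grown in glass throughout, so that concern does not apply. For each gene, we will calculate Q = A^(mean calibrator Cq − sample Cq), where A is its amplification factor per cycle. After confirming that gyrB and gapdh are stable, we will divide the vapA Q by their geometric mean Q. We will compare temperatures on the log scale and report the fold difference with its 95% confidence interval.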